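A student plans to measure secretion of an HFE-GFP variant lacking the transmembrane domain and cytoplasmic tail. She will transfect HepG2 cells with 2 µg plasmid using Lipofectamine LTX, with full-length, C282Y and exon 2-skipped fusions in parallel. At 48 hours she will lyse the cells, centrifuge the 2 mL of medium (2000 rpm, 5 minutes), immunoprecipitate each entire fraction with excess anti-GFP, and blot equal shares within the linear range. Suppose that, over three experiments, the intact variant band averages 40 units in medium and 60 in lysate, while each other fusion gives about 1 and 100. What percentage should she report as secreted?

My first question is whether the protein in the medium was exported or simply spilled. Lipofection kills some cells, and a slow spin removes whole cells without clearing every fragment. For leakage to explain 40 units out of 100, though, a large share of the expressing cells would have to release their contents. The three other fusions went through the same transfection and each put only about 1% into the medium.

I should allow that those controls are membrane-anchored, so they could pellet with dead cells while a soluble variant escapes. But the variant still has its signal peptide and is made into the endoplasmic reticulum lumen, so even it is not free to leave through a damaged plasma membrane alone. It would take extensive cell breakdown to produce a roughly fortyfold difference, and nothing here suggests that this variant is especially toxic. Losing the membrane anchor, on the other hand, is just what should let it travel through the secretory pathway and out of the cell. I would expect leakage to contribute a few percentage points at most.

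Next I wonder whether the two band intensities are comparable, since the medium is much more dilute than the lysate. She immunoprecipitates each entire fraction with excess antibody and loads equal shares within the linear range, so no volume correction is needed. Capture would have to differ substantially between fractions to shift the answer much, which is unlikely under those conditions. She is also measuring the intact band, so cleaved GFP is not inflating the figure.

I would have her report 40/(40 + 60), or about 40% secreted, against about 1% for each of the other fusions. She should describe it as the share of recovered intact fusion found in the medium at 48 hours.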